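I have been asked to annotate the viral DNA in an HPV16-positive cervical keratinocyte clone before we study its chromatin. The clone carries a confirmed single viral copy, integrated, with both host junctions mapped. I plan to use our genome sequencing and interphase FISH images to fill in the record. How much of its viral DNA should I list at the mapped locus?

When would the map mislead me? In lines with many integrated copies, a virus-only tandem array can coexist with the mapped virus-host array, despite one major breakpoint pair and one prominent FISH focus. Dividing those copies takes fiber-FISH and a single-cutter Southern blot.

This clone, though, has one confirmed copy, and both of its ends are tied to host sequence. There are no other copies to divide, so neither assay would change the record. I'll assign that copy directly to the mapped locus, enter both junction coordinates and move on to the chromatin work.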